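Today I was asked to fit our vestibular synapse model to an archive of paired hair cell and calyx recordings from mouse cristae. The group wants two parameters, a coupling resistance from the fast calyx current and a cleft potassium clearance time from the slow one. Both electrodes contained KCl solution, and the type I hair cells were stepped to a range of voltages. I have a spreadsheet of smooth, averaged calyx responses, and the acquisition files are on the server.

I could fit the spreadsheet today, but a good fit would not tell me what generated it. A presynaptic pipette with a broken seal can expel K+ during depolarization and produce both components. My parameters would then describe an electrode and the calyx's own relaxation.

So I need the raw hair cell sweeps behind every average. Above all, I want membrane capacity transients on ±10 mV steps near −100 mV, and voltage-gated activation with tails. Holding voltage over current should be above roughly 100 MΩ. Square responses and a linear, offset-corrected current-voltage plot through zero mean rejection.

I will also look for equal calyx jumps at onset and offset, and fit the calyx's response to its own +10 mV step. If that time constant is within about 10% of my supposed clearance time, the artifact becomes more likely, though that margin is only a guide.

Then I will average the surviving sweeps afresh and fit those. Anything without a presynaptic record stays out of the model.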